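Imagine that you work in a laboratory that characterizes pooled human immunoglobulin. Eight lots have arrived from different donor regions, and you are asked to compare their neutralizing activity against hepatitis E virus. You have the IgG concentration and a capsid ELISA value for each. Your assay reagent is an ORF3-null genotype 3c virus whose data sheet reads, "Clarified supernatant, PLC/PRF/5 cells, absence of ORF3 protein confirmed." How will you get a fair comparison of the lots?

The words that catch a virologist's eye are "PLC/PRF/5 cells." That line keeps releasing plenty of enveloped virus when ORF3 is gone, possibly through the trans-Golgi network. Your antibodies would meet lipid where you expected capsid, and strong and weak lots could look equally useless.

So treat the mutant just like wild type. Bring it to 1% sodium deoxycholate and give it two hours at 37°C. Recover it above a 50 kDa polyethersulfone ultrafilter, spinning at about 3,300 × g for ten minutes. If a virus-free blank prepared that way injures your cells, exchange the buffer.

Now titrate what you recovered. Start with around a hundred focus-forming units, add fourfold immunoglobulin dilutions for an hour at 37°C, and find the IgG concentration that removes half the foci.

Our knowledge here rests on limited work with animal sera, so first try known positive and negative material against treated and mock-treated virus. A neutralization curve that appears only after detergent reveals the shielding. And remember that you are ranking anti-capsid activity, which cannot establish that a lot protects patients.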